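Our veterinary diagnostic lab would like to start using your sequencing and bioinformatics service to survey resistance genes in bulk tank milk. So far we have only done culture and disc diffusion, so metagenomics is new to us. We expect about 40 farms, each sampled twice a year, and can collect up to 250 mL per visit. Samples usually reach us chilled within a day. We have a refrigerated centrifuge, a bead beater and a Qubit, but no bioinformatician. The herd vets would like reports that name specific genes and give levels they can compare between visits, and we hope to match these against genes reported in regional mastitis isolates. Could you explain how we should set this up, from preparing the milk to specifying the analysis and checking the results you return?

I'd start with a pilot of six to eight farms, comparing resistance gene capture with shotgun sequencing. Bulk milk contains few bacteria and abundant cow DNA, so capture will probably be your best routine method. For a short, fixed gene list, qPCR would be cheaper.

Agitate the tank for five to ten minutes, collect 200 mL aseptically without preservative and keep it chilled. On arrival, culture a portion and spin 50 mL aliquots at about 5,000 g for 20 minutes at 4°C. Remove the fat and supernatant, wash twice with PBS and freeze spare pellets. Any host depletion should precede freezing, which damages bacteria. Extract with bead beating and an inhibitor-removing kit, aiming for at least 10 ng by high-sensitivity Qubit, although that reading includes cow DNA. Include a blank and a mock community in every batch.

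Ask us for unique dual indexes and paired 150 bp reads, starting around 5 million pairs for capture or 40 million for shotgun. Specify bovine read removal and screening against a fixed ResFinder version at about 90% identity and 80% gene coverage, with alleles named only where the complete assembled gene distinguishes them. If you also want CARD results, have us merge partial entries with their identical full-length allele and list the merged names. CARD can hold these separately, which splits one gene's level and can hide a match to your isolates. Request a spreadsheet, a short farm report and the raw data, so you won't need a bioinformatician.

Capture levels are semi-quantitative, so keep the protocol constant and add qPCR copies per mL for priority genes such as blaZ, mecA and blaCTX-M. Compare with mastitis isolates at gene family level, ideally reanalysing their genomes with the same database. A match doesn't show that a pathogen carries the gene, since tank bacteria also come from skin and equipment, so these reports shouldn't guide individual treatment.

When results arrive, check that blanks are nearly clean, the mock shows its expected genes and negative samples had adequate usable reads. Include milk spiked with a characterised isolate, and send about 10% of samples as blind duplicates. Their disagreement shows the vets how much change between visits could simply be noise.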